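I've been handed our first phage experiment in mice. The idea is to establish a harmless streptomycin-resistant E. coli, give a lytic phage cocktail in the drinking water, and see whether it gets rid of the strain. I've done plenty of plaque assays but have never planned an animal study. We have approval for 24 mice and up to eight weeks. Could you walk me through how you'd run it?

I'd compare phage with vehicle in 12 mice each, housed in pairs. Cage mates share bacteria and phage, so randomize and analyze by cage, giving six replicates per group. Expect a partial or temporary drop, as phages rarely clear gut E. coli completely.

Use week one for acclimation and baseline feces, checking for streptomycin-resistant coliforms and phages that plaque on your strain. Also titer each phage after 24 and 48 hours in the actual bottles, because acidified or chlorinated facility water can inactivate them.

In week two, start streptomycin at 5 g/L in the water, then have trained staff gavage about 10⁸ CFU in 100 µL a day later. I'd keep both groups on streptomycin throughout, if your approval covers it, so natural loss doesn't resemble a phage effect. Withdrawing it gives a more natural microbiota but less reliable colonization. Confirm steady counts, usually 10⁸ to 10⁹ CFU/g, through week three.

In weeks four and five, give the cocktail at 10⁸ to 10⁹ PFU/mL, replacing it daily and recording intake and body weight. If little phage reaches the feces, switch to gavage in bicarbonate buffer, treating controls likewise. Follow with two weeks off phage to look for rebound, leaving one week spare. Always handle controls first.

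Collect fresh pellets on treatment days 0, 1, 2 and 4, then twice weekly. Weigh and homogenize them, count bacteria on MacConkey with 100 µg/mL streptomycin, and titer phage from filtered supernatant. Keep samples cold and wash the bacteria before plating, since carried-over phage can kill on the plate and fake a success. Save colonies to test for resistance: resistant survivors call for a different cocktail, while sensitive ones suggest poor delivery or sheltered bacteria.

Compare log CFU/g over time with a mixed model that includes cage and mouse. Keep fecal-negative mice to the end, since the strain can remain in the gut through weeks of negative pellets. Then take a final pellet from every mouse and separately weigh and plate contents of the proximal small intestine, ileum, cecum and colon. Culture these and colon tissue with enrichment as well. Claim clearance only if those are negative too, stating the sites and detection limits.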